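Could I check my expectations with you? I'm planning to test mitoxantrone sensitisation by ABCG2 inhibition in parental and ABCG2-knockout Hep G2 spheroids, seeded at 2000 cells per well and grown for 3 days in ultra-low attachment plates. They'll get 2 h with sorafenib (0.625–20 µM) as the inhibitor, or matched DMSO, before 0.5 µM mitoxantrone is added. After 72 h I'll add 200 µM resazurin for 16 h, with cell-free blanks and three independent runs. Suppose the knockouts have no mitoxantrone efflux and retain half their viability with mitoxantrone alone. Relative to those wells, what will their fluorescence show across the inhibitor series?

With no ABCG2 to inhibit, I would initially expect the knockouts to give a flat line. But that requires sorafenib to do nothing else, and it is a multikinase inhibitor used against liver cancer, here applied to liver tumour cells for about three days. It inhibits RAF signalling and impairs mitochondrial function. In Hep G2 monolayers, half-maximal growth inhibition typically occurs at roughly a few micromolar. Spheroid growth and serum binding may shift that upwards, but probably not enough to make 10–20 µM harmless.

Could the other steps bend the curve? DMSO is matched, mitoxantrone's blue colour is faint and constant, and the blanks cover background dye reduction. Sixteen hours with resazurin could compress differences if the dye became depleted, but one small spheroid is unlikely to exhaust 200 µM. Sorafenib might loosen the spheroids and improve dye access, though I doubt that would offset substantial cell loss.

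I therefore expect fluorescence to fall as sorafenib increases, despite the absence of efflux. It should be near the mitoxantrone-only value at 0.625–1.25 µM, probably decline around 2.5–5 µM, and lie well below it at 10–20 µM, although those boundaries are rough. This would look like sensitisation but would reflect ABCG2-independent activity, which will also affect the parental spheroids.

I would run the full sorafenib series without mitoxantrone in both lines and normalise each combination to its matching sorafenib-only well. Only extra killing in parental spheroids that is absent from knockouts supports ABCG2 inhibition. Ko143 at about 1 µM would provide a cleaner positive control.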